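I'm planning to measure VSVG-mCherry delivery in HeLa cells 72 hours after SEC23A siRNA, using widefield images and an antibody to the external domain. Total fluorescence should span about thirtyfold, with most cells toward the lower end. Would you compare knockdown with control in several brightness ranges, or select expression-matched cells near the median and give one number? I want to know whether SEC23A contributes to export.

You're asking a general question, and one of your options answers it at a single, comfortable operating point. That tends to underrate anything whose importance emerges under pressure. Microbiologists meet this when a drug does little to the yeast Cryptococcus in room air but inhibits it in tissue levels of carbon dioxide, possibly through changes in its membrane.

Cells near your median are the room-air test. Matching makes the comparison fair, but it matches the groups at a load that depleted cells can largely handle. You could get a precise, tiny difference and decide that SEC23A hardly contributes.

Use several ranges. This defect grows with cargo load, from about 10% in low-to-medium expressers to about 30% in high expressers, probably because SEC23B can only make up the shortfall when traffic is light. Keep your brightest healthy cells and fix the boundaries before comparing groups. There's no established cutoff, but the top fifth of controls is a reasonable high class. In each replicate and class, divide median knockdown transport by median control transport, and report the ratios separately. Check that expression is similar within each class and that the conclusion survives moving the cutoff.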